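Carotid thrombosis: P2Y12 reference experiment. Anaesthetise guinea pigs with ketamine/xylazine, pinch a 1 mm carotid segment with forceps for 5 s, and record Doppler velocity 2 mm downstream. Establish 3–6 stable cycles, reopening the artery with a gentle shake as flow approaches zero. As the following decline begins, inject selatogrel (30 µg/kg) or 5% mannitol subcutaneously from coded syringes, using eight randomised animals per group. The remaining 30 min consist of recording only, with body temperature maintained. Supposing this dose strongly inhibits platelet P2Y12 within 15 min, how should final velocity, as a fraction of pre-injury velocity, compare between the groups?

The last shake comes before the injection. Shaking dislodges platelet thrombi, so if it continued during treatment, restored flow might reflect handling as much as drug action. Here it serves only to establish that each injured artery reliably forms a new thrombus. Both groups receive it before coded treatment, and the decline at the time of injection shows that a fresh thrombus is growing. Nobody touches the artery during the next 30 min, so shaking cannot account for a difference between the groups.

In the mannitol group, the thrombus should keep growing until flow approaches zero. With no shake to clear it, most arteries should remain occluded or nearly so, although an occasional one may reopen spontaneously.

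In the selatogrel group, velocity will probably continue to fall at first, and may briefly approach zero, while the subcutaneous dose is absorbed. A fresh, platelet-rich thrombus needs continued ADP signalling through P2Y12 to keep integrin αIIbβ3 active and its platelets bound together. Strong inhibition within 15 min should therefore stop recruitment and loosen the existing aggregate, with time left for flow to recover.

Final velocity, as a fraction of pre-injury velocity, should be clearly higher with selatogrel. Expect controls near zero and treated animals recovering a substantial part of their original velocity, though not necessarily all of it, since some platelets will remain on the injured wall.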